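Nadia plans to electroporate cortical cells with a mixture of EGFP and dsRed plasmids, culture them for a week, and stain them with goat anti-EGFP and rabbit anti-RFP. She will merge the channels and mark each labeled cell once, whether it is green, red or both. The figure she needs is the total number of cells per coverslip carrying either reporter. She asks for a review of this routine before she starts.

Double-colored cells in such images arise when a cell carries both reporters, but also, with one combination of goat anti-EGFP and rabbit anti-RFP, when it carries EGFP alone. That false red matters whenever overlap is read as co-expression, and such a claim calls for an EGFP-only sample stained with all the antibodies. Nadia, however, wants only the number of cells with either reporter. A green cell contributes one to that total whether or not it also looks red. She should go ahead with her stain and count every labeled cell once.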